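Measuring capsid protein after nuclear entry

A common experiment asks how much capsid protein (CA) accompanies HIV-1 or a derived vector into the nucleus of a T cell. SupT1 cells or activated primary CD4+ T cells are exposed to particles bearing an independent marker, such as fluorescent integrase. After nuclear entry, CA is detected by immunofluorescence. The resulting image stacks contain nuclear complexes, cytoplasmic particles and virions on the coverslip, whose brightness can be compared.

Most people would first fix, permeabilize with detergent and stain, taking bright cytoplasmic particles as proof of success. Nuclear capsids, however, carry a layer of CPSF6 that excludes antibodies and imitates uncoating. The natural next step is to compete it off with PF74. That is enough in HeLa-derived cells, as is methanol alone, but these T cells need PF74 and methanol together. The reason is unknown, and the evidence covers only one T-cell line and activated primary cells.

1. Incubate live cells with 15 µM PF74 at 37°C for the final 2 hours, with a parallel DMSO sample. Test shorter pulses and use the shortest effective one.
2. Attach the cells to coated glass without removing the drug. Fix with 4% formaldehyde for 15 minutes and wash.
3. Extract for 10 minutes in ice-cold methanol. Detergent is not an established substitute.
4. Rinse in PBS, block and apply the antibodies.
5. Outline spots in three dimensions using the marker. Divide each spot's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample.

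Validate each cell type, macrophages included, with neither treatment, each separately and both. The marker must withstand methanol, and PF74 should clear CPSF6 from nuclear spots without changing extranuclear CA. CPSF6 removal does not itself demonstrate antibody access. Compare marker spots per nucleus with DMSO, because laboratories differ on whether PF74 makes them disappear.

Values near 0.5 are expected at the nuclear envelope, as only half of a virion's CA builds the capsid. Nuclear values may exceed 1 where capsids cluster, so intensity reveals neither CA per capsid nor intactness.

PF74 also disturbs the specimen. It can open capsids, expose viral DNA and release complexes from speckles. Determine location, integrity, DNA exposure and native CPSF6 association in samples that never received it.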